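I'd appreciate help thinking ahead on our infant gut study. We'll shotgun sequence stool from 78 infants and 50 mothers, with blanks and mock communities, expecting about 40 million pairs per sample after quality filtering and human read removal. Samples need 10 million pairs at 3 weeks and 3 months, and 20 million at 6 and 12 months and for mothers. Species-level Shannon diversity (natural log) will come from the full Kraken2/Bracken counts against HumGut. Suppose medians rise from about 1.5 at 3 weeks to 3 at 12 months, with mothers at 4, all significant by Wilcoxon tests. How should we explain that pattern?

The obvious reading is that the gut community diversifies over the first year but has not reached adult complexity by its end. Exponentiating your medians makes this concrete: they correspond to about 4.5 equally abundant species at 3 weeks, 20 at 12 months and 55 in mothers. Early on, a milk diet favours a few dominant organisms, often Bifidobacterium, Bacteroides or enterobacteria. Solid food, declining milk intake and continued exposure then allow fibre-degrading anaerobes, including Lachnospiraceae and Ruminococcaceae, to establish, making the community both richer and more even.

What could undo this is sequencing depth. Your threshold is higher for older infants and mothers, and you are using unrarefied counts, so extra reads could reveal more rare species in the very groups that look more diverse. For that to explain the pattern, however, the species missed at lower depth would have to carry a substantial share of the community, because Shannon diversity weights species by their relative abundance. At 10 million pairs, a species at 0.001% still yields roughly 100 pairs. Even if you missed 500 species at one part per million each, they would together contribute only about 0.007 to the index, against differences of 1.5 and 1. The thresholds are also only minimums, and most samples at every age should be well above them. Depth could affect a raw count of detected species, but it has almost no leverage on your measure.

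The biological reading holds, and rarefying would leave those medians practically unchanged. You can describe the pattern as progressive maturation of the infant gut microbiome, from a community dominated by a few early colonisers to a more diverse one, consistent with the transition to solid food, that at 12 months is still less diverse than the mothers'.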